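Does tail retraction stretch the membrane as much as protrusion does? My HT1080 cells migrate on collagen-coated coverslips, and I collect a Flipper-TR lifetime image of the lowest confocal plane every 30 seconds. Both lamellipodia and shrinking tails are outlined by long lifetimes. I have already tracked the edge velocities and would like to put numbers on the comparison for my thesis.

A bottom-plane image combines two kinds of membrane. Under the cell it is adhered, while at the outline the slice also takes in free membrane bending away from the glass. The free kind reads about a quarter of a nanosecond higher, possibly because its lipids pack differently. You therefore get a 1–2 µm border around tails and lamellipodia alike, even with actin stopped, and comparing peaks makes tails seem stretched.

Look at what follows the border. Group sectors moving outward or inward faster than 0.2 µm/min, and plot lifetime against distance for at least 10 µm. Do the same for cells of matching shape, ideally micropatterned, arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Subtract that curve bin by bin, then compare slopes and absolute lifetimes past the border. Until you have that control, drop the first 2 µm from each fit.

Lamellipodia should keep declining almost linearly, which is the sign of actin-driven tension. Tails should settle promptly onto a low plateau.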